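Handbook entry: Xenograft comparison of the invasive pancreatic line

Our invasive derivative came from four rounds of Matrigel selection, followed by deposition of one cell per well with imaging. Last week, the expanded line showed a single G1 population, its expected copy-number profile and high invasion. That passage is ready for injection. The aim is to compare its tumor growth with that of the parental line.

1. Read the derivation record. Selected pools need their composition tracked because leftover parental-like cells can take over tumors. This line is a freshly verified single-cell clone, so that concern does not apply.

2. Inject equal viable cell numbers into randomized mice, so that dose and allocation do not bias growth.

3. Measure tumors blind and compare growth as usual, since the derivative's tumors descend from the characterized cell.

4. Report the result for this clone, because one clone cannot show that invasion itself caused a difference.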